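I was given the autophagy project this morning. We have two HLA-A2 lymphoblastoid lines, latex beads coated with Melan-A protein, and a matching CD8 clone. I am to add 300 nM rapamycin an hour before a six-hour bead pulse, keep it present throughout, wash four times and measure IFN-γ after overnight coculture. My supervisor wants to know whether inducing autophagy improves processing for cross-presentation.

My first instinct is to compare beads with and without drug and look for a rise. I should actually plan for a drop. Limited evidence suggests that washed, rapamycin-treated cells can elicit less IFN-γ even with ready-trimmed peptide, despite normal-looking viability, uptake and MHC-I.

I'll check ours by giving every condition a minimal-peptide partner, with both antigens titrated to similar, subsaturating responses. Per experiment, I'll subtract the peptide's ln(drug/vehicle) from the beads'. If both fall and that difference is near zero, I'll suspect general suppression. Processing gets credit only for a reliable difference that labelled-bead uptake cannot account for.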